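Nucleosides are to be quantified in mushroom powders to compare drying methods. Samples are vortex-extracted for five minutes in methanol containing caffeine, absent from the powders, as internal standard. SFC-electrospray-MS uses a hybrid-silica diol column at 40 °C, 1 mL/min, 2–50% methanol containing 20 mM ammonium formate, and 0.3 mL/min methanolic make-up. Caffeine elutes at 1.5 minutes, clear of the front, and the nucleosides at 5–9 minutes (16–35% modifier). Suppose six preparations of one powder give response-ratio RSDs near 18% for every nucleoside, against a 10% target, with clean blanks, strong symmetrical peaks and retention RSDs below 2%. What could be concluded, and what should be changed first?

Every nucleoside scatters by about the same 18%, which suggests a shared cause. Clean blanks argue against carryover, strong symmetrical peaks against noisy integration, and steady retention against gross chromatographic instability. What all the ratios do share is the extraction and the caffeine denominator.

Is extraction the culprit? Five minutes in methanol may recover polar nucleosides incompletely, and caffeine already dissolved in the solvent cannot track their release from the powder. It is tempting to add water or sonication immediately. But incomplete extraction need not be variable, and six separate preparations combine preparation error with measurement error.

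Does caffeine track the measurement any better? The modifier rises from 16% to 35% between five and nine minutes, so extrapolating backwards puts caffeine near the initial 2%. It reaches the source with very little ammonium formate and depends almost wholly on the make-up for transport as the carbon dioxide expands. The nucleosides arrive with more methanol, much more salt and different matrix components. The make-up reduces that contrast without removing it, and being clear of the front does not ensure stable ionisation. If caffeine's response fluctuates independently, dividing by it adds the same scatter to every analyte.

That makes the internal standard my leading suspect, although the ratios alone cannot convict it. All that is established is that the method misses its precision target and could obscure modest differences between drying methods.

Fortunately, the existing runs can help separate these explanations. Before altering anything, compare the raw areas across the six preparations. If the nucleosides are steady while caffeine varies, replace caffeine. If the nucleoside areas also vary, inject one extract six times: tight ratios would direct the effort to powder homogenisation and extraction, whereas persistent scatter would show instrumental variation that caffeine fails to correct.

Unless that check points to preparation, change the internal standard first, to an isotopically labelled nucleoside eluting within the 5–9 minute window, and leave the extraction alone.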